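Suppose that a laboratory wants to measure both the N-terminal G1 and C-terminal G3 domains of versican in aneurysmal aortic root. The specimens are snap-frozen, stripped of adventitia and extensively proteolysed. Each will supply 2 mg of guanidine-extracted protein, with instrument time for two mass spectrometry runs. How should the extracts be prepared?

The two targets need no longer be attached to each other. Pieces with different properties separate during cleanup, leaving a distorted sample. Microscopy grids likewise show single vimentin filaments but miss large bundles, which probably wash away or never attach.

Here, the customary high-salt anion exchange peak would keep glycosaminoglycan-bearing pieces and miss chain-free G1, understating that end of the protein. In aneurysmal aorta, G1 peptides actually weaken relative to the extract, despite roughly threefold proteoglycan enrichment, whereas G3 tends to gain.

Dialyse into 150 mM NaCl, pH 7.5, and reserve unfractionated extract for total extractable G1. Separate the remainder on DEAE, and test the 650–900 mM peak for chain-bearing forms. Deglycosylate and trypsinise both alike, then report each domain by fraction.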